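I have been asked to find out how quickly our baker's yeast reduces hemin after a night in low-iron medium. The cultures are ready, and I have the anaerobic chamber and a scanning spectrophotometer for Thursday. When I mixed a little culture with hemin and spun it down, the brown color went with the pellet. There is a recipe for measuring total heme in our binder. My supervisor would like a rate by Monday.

Since the hemin clings to the cells, I need to get it off without reducing any more of it. The binder's recipe uses 40% pyridine, which is fine when oxidation state is irrelevant. On intact yeast it makes the ferrous signal climb, probably because damaged cells spill reductants. I would overstate the activity, with no established correction to rescue me. At 10–20% the signal stays fairly steady, even in NaOH. So the decision that matters most is to wash briefly with 10% and add the rest once the cells are gone. I won't chase recovery with beads, sonication or longer soaking.

I will work in the chamber with fresh, deoxygenated reagents and leave out ferricyanide, which would oxidize my product.

1. I incubate 5–10 OD600 units of washed cells with 5 µM hemin in 500 µL phosphate-buffered saline (PBS), using one tube per time point over several hours.
2. I pellet them, discard the liquid and resuspend in 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes.
3. I immediately spin at full speed.
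4. I mix 500 µL supernatant with 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH, reaching 20%.
5. I seal 900 µL in a cuvette before leaving the chamber and scan 500–600 nm four times within 15 minutes.
6. I then add 10 µL of 0.5 M dithionite in 0.5 M NaOH and rescan.

After blanking and baseline correction, percent reduced is 100 × A557 before dithionite / A557 after. Monday's number will be its slope against incubation time, because up to a fifth may look reduced at the outset.

Rising repeat scans would point to leakage, and falling ones to oxygen. I also want to see that doubling the cells doubles the rate and that hemin alone gives no ferrous peak.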